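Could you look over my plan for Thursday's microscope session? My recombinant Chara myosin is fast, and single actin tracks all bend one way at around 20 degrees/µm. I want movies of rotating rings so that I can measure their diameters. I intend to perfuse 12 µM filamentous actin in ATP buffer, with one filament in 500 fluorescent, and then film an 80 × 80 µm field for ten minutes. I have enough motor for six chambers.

Reduce the actin to about 2.4 µM and adjust it until roughly 15 filaments/µm² are bound. That is near the threshold for collective motion, where filaments meet often but can still peel away from the streams that perfusion sets up. At 12 µM you risk a crowded surface that seems to lock those streams in. Rings could then take half an hour or more and be so scattered that your field misses them.

Use the first two chambers for sparse filaments, one at your usual myosin loading and one at a higher loading, to see whether curvature has reached its plateau. Keep raising the loading if it has not. Dividing 115 by the curvature gives the circle diameter in micrometres, about 6 µm at present. Expect rings of roughly that size or larger.

In the next chamber, bind the diluted actin with no ATP present and flush out whatever remains free. Leave methylcellulose out of the buffers. Pipetting gently might help too, though that is untested. Now count the fluorescent filaments and divide by both 6,400 µm² and 0.002. You want about 190 in the field. This count matters more than the concentration in the tube.

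Start the camera as you add ATP, and keep it running for 15–20 minutes with the light turned down. Rings may appear within a couple of minutes, but some fall apart in the first five, so take diameters after minute ten. Accept rings that hold their position and turn in the same sense as your single tracks. Around one filament in ten going the wrong way is normal.

Save the remaining chambers for tuning, because 15 is a working value drawn mainly from one myosin and may not be your optimum. If you still get streams, dilute further and check your flushing. If each filament loops on its own, load more.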